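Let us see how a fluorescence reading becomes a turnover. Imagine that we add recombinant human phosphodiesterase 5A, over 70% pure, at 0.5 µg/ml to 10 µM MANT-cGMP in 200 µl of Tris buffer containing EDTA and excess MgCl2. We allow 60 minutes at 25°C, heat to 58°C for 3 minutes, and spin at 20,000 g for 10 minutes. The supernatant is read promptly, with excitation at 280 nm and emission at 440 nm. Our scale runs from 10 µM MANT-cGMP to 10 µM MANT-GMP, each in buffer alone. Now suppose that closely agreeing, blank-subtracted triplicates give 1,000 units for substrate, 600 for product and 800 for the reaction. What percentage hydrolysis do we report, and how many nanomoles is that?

I start with 10 µM substrate in 200 µl, which is 2 nmol of MANT-cGMP. Magnesium exceeds EDTA, so the enzyme can work, and each molecule hydrolysed becomes one MANT-GMP with its label intact. The mixture's fluorescence should then be a weighted average of the two standards.

Could the protein, which the standards lack, hold some nucleotide or change its brightness? At 0.5 µg/ml and roughly 100 kDa, it is about 5 nM, or one subunit per 2,000 nucleotides. Even a tenfold brightening of bound label would add only about five units, around one percentage point of conversion. Impurities contribute less protein still. Absorbance at 280 nm is roughly 0.0005 per centimetre, too little to shade the sample, and protein emits very little at 440 nm.

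Next come heating and spinning. Three minutes at 58°C should leave both nucleotides essentially intact, and they remain soluble. A pellet of at most 0.1 µg protein cannot carry away a meaningful share. A warm sample would fluoresce less and mimic hydrolysis, but 200 µl should return close to ambient during the ten-minute spin. So essentially all the label reaches the reading as substrate or product, under conditions comparable to the standards.

Complete conversion would lower the signal from 1,000 to 600, and the reaction has fallen to 800. The fraction converted is (1,000 − 800)/(1,000 − 600), or 0.5. I would report 50% hydrolysis, which is 1 nmol of MANT-cGMP converted to MANT-GMP in the 200 µl reaction.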